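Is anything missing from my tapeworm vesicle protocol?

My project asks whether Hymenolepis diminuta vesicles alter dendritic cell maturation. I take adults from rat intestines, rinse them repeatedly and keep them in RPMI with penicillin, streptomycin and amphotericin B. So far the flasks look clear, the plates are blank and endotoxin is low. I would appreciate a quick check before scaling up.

Best answer: You are missing mycoplasma control. These bacteria can ride in on intestinal worms, survive your rinses and drugs, and evade all three checks. They then collect with the vesicles and may stimulate dendritic cells themselves. Put ciprofloxacin in the rinses (10 µg/mL) and keep it in the medium from start to finish (5 µg/mL). Give every day's harvest its own mycoplasma assay alongside plating, and discard positives. The doses are borrowed from limited Ascaris work, so pilot them against ciprofloxacin-free cultures, watching contamination, motility and vesicle activity.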